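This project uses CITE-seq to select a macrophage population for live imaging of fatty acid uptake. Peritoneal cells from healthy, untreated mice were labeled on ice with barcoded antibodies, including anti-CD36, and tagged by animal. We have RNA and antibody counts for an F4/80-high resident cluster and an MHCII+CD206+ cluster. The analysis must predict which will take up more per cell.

We will base the prediction on Cd36 and Pparg RNA, compared within mice, and check intracellular CPT1A and mitochondrial potential in fresh samples. These should favor MHCII+CD206+ cells. CD36 antibody counts and cell size will not determine selection, because both can invert the uptake ranking. Cold labeling misses the surface CD36 that MHCII-high cells gain within 20 minutes at 37 °C.

Flow cytometry will provide each subset's background-corrected warm-to-cold CD36 ratio, with values above one suggesting underestimation. Final selection will follow direct uptake of 5 µM BODIPY C16 over that same warm interval.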